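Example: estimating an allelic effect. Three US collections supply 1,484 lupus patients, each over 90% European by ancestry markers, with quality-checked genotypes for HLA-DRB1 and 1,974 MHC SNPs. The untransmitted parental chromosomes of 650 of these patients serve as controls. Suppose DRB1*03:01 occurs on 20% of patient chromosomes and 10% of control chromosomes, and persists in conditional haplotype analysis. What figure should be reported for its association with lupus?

The controls come from the families of only 650 patients. For those patients, ancestry matching is built in, because transmitted and untransmitted chromosomes come from the same parents. The other 834 have no such match, and being over 90% European does not distinguish northern from southern ancestry. Since DRB1*03:01 is generally commoner in northwestern Europe, could a more northern patient group explain the excess?

Take a rough north-south frequency difference of six percentage points, and suppose the northern share of ancestry is 20 points higher in the unmatched patients. Their background allele frequency would rise by 1.2 points, and that of the whole patient group by about 0.7. The appropriate control frequency would then be 10.7%, still far below the patients' 20%. Even a complete north-south mismatch in those 834 would supply only about a third of the observed gap. Ancestry is too small an influence to change the reading, so the direct calculation stands.

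The odds of carrying the allele are 0.20/0.80 for a patient chromosome and 0.10/0.90 for a control chromosome, giving an odds ratio of 2.25.

There are 2,968 patient chromosomes, about 594 with the allele. With two untransmitted chromosomes per family, there are 1,300 control chromosomes, 130 with the allele. The standard error of the log odds ratio is approximately √(1/594 + 1/2,374 + 1/130 + 1/1,170), or 0.10.

The figure to report is **an allelic odds ratio of 2.25, with an approximate 95% confidence interval of 1.8 to 2.8**. This is the unadjusted estimate, and its persistence in conditional analysis indicates that the other signals tested do not account for it. Under a multiplicative model, each copy of DRB1*03:01 is associated with a little over twice the odds of lupus.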